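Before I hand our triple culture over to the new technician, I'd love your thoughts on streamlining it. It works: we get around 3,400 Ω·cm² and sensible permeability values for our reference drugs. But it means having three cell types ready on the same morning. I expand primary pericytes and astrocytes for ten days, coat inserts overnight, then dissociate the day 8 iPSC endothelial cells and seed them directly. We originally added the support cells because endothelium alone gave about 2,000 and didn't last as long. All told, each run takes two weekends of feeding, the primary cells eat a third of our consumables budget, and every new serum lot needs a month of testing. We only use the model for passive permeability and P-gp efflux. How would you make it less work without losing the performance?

I'd try dropping the pericytes and astrocytes and, if you don't already, seeding the fresh endothelial cells with 10 µM Y-27632 for the first 24 hours. This ROCK inhibitor helps them attach and spread. Without it, TEER can peak lower and fade sooner, so your support cells may mostly be making up for plating stress, though that needs checking in your line. Even 2,000 Ω·cm² is normally ample for passive permeability and P-gp efflux, because small molecule leak changes little above roughly 1,000, and a transport assay only needs a few hours at the peak. Monoculture removes the ten-day expansion, the three-way scheduling and a third of your consumables bill.

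Confirm it by running monoculture, with and without Y-27632, beside the triple culture for three differentiations. Include your reference drugs, Lucifer yellow or mannitol, and your usual P-gp substrate in both directions, with and without an inhibitor such as 1 µM tariquidar. Set the criteria first, for example TEER above 1,000 throughout, the same drug ranking, permeabilities within your historical spread and a comparable efflux ratio that collapses with tariquidar. Watch efflux most closely, as TEER won't predict it. Read TEER daily for a week to compare longevity and define the assay window, usually around two days after seeding.

Next, freeze large batches of day 8 endothelial cells and qualify each batch once. Thaw straight onto coated inserts at about 1 million viable cells/cm², again with 10 µM Y-27632 for the first 24 hours. The technician could then coat on Monday, thaw on Tuesday and assay on Thursday or Friday, leaving weekend feeds for occasional banking runs.

Then try replacing the endothelial serum with B-27 at about 0.5%. It often gives equal or higher TEER and should reduce lot testing to a quick check. Make these changes one at a time so that any loss is traceable. If your line prefers serum, reserve a year or two's supply of one lot.

If monoculture still proves too brief or efflux falls, try frozen aliquots of endothelial medium conditioned by astrocytes or pericytes, then astrocytes alone, thawed from an assay-ready bank. Keep a few vials of both support cells as insurance, and have the technician do the comparison runs with you, so that validation doubles as training.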